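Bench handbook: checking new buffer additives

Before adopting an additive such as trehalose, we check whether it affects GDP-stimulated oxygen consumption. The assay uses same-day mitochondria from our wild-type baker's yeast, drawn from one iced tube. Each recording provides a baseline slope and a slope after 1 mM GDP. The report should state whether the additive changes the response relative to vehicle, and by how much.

A quick average of all recordings could condemn a harmless additive. GDP can stimulate respiration about 2.3-fold in the opening control but only about 1.25-fold for hours afterward, and shuffling the order cannot remove that single excess.

1. Use 2 mM magnesium and 10 mM phosphate, adding 2 mM ATP before 5 mM succinate to stabilize the baseline.
2. Report an untreated first GDP recording separately, because its increment can be fivefold larger. Log times since isolation.
3. After 15–30 minutes, repeat vehicle until two consecutive baseline-subtracted responses agree within routine repeatability. The supporting evidence comes from one strain and laboratory, so always verify this.
4. Only now interleave additive and vehicle in balanced order for averaging. Set replication from the plateau's scatter, since increments are small.
5. Repeat vehicle at the end to show that the plateau lasted.
6. Before discarding a weakly responding preparation, add 1 mM ADP after GDP. Respiration near twice baseline is expected on the plateau.
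7. Leave oligomycin or carboxyatractyloside checks until last, because carryover mimics the drop.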